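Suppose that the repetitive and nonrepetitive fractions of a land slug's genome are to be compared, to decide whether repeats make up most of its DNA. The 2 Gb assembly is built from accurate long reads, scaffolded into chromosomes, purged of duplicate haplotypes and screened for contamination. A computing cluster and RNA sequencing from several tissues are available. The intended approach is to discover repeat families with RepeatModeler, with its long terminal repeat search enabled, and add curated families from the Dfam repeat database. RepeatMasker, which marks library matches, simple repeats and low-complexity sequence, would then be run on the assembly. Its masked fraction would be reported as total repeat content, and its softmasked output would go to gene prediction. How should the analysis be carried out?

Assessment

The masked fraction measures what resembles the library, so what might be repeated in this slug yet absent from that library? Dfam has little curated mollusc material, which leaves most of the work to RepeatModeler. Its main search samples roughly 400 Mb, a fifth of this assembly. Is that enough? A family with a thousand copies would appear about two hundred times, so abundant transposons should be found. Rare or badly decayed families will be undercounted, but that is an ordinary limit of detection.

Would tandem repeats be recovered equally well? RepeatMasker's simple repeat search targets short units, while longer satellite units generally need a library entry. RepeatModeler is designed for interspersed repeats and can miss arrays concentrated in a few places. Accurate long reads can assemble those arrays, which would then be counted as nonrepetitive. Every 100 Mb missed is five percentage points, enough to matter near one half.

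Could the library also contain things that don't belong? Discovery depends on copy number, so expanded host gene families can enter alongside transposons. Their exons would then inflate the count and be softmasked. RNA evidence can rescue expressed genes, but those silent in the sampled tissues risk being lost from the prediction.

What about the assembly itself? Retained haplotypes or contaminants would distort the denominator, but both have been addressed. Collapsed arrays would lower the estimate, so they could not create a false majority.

Would missed arrays affect only the total? The same output goes to gene prediction, so any satellite left out of the count would also be offered to the predictor as ordinary sequence, where repeated open reading frames might yield spurious genes. The mask therefore needs the same correction as the tally. I cannot tell from the set-up how much sequence is involved, but a tandem search that needs no library would measure it directly.

I would keep the pipeline with two additions. First, remove library entries that match host proteins and lack transposon features. Second, hardmask interspersed repeats in a working copy and run Tandem Repeats Finder on it, allowing periods up to 2,000 bases. Merge those intervals with RepeatMasker's, report the union as total repeat content, and softmask the original assembly with that same union for gene prediction. I am fairly confident that this closes the main gap. A total clearly above half would establish that repeats dominate, while one slightly below would leave the question open.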